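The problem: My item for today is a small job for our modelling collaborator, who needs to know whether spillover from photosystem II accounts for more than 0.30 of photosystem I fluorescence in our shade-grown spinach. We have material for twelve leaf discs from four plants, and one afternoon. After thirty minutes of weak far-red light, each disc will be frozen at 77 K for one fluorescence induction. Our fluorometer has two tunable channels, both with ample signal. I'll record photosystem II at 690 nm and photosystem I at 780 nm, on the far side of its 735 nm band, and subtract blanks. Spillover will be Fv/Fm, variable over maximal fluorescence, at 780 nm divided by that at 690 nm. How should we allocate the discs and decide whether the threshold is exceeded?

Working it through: Your ratio measures the spillover share at Fm if all the variable fluorescence in the long-wavelength channel comes from energy passed to photosystem I. So the allocation depends on what else could make that channel rise.

Photosystem I's own yield is usually treated as nearly constant at 77 K, which I would accept here. Starting with closed photosystem II centres is unlikely after weak far-red light. Reabsorption dims 690 nm considerably, but a constant attenuation cancels in Fv/Fm.

Direct photosystem II emission is harder to dismiss. From general knowledge of chlorophyll spectra, it has a vibrational tail extending through 780 nm. Moving beyond 735 nm loses much of the photosystem I band, so that tail may become a larger share of what remains. It rises during induction just as spillover does, and neither blanks nor ample signal will separate them.

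If direct emission supplies a fraction c of the channel at Fm and true spillover is s, your ratio is c + (1 − c)s. For illustration, 15% contamination turns a true 0.20 into 0.32. Twelve discs at 780 nm could therefore agree closely on the wrong side of your threshold. I am confident about the direction of this bias, but not its size.

Your tunable channel lets you look for it this afternoon. Since each disc gives only one induction, assign one disc from each plant to 740, 760 and 780 nm, always paired with 690 nm. Pure photosystem I emission should give roughly the same ratio throughout, whereas contamination raises it wherever photosystem II contributes more. Calculate a mean and confidence interval at each wavelength, using the four plants as replicates and allowing for three comparisons.

Give your collaborator the lowest of these as an upper bound. If its interval lies below 0.30, report that the threshold is not exceeded. If it lies above, state how much contamination would erase the excess: a lower limit of 0.50 needs about 29%, making exceedance probable, whereas 0.35 needs only 7%. Report anything that close as unresolved.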